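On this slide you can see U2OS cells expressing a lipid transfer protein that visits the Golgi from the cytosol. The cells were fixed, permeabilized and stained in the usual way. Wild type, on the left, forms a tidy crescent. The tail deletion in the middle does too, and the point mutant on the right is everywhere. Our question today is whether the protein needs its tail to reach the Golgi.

A fixed image shows only the molecules that survived preparation. Lose the cytosol, and a mutant with very little targeting can still give you that crescent, whatever its neighbor does. Preparation can remove truly bound protein too, so the right panel is equally undecided.

Before judging the tail, image living cells at near-native expression. Outline the Golgi using a separate marker, subtract background, and divide the protein's summed Golgi fluorescence by its whole-cell total. Compare that with wild type. Labs' results differ here, so check your own constructs both alive and fixed.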